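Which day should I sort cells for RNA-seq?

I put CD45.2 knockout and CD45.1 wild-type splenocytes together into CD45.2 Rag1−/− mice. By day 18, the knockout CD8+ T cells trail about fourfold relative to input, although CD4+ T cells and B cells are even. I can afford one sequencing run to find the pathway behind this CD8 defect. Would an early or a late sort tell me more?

**Best answer:** Hold the sequencing, because you may have no defect. Even wild-type CD45.2 CD8+ cells can trail two- to tenfold in those hosts while CD4+ and B cells stay even. Evidence for this is limited, so check your own mice. Repeat the transfer alongside wild-type CD45.2 littermate cells, matching competitors, hosts, sex, dose and harvest day. For each mouse, divide the final CD8+ CD45.2/CD45.1 ratio by its input ratio and take log2. Subtract the control mean from the knockout mean. Pursue pathways if that difference's confidence interval lies below zero.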